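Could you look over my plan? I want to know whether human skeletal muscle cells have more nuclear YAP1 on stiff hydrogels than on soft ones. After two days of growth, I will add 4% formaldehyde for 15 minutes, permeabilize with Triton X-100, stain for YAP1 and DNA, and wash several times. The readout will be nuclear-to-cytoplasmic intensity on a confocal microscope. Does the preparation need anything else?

Your preparation is fine. YAP1 escapes from human muscle chromatin pellets when unfixed cells are extracted with RIPA, which is why harsh washes call for the crosslinker DSP beforehand. Even ordinary fractionation varies between labs and should be compared with imaging. Your cells, however, meet formaldehyde before any detergent, so their proteins are already fixed in place.

Seed both gels equally, keep the microscope settings constant, outline nuclei from the DNA channel, and calculate background-subtracted ratios. Go ahead with your standard staining, without DSP.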